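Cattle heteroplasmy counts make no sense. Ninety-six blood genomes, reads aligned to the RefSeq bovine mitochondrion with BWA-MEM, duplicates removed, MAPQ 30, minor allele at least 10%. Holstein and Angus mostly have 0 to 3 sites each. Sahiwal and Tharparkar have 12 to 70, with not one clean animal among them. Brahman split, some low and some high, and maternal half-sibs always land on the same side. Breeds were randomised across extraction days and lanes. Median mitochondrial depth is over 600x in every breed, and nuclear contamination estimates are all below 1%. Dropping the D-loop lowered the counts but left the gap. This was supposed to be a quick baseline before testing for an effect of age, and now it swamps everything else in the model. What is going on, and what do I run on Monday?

This is most likely an artefact of aligning indicine mitochondria to a taurine reference with no nuclear genome present. A reference from another deep lineage can inflate heteroplasmy counts despite high depth, even with a 15% threshold. Brahman carry either taurine or indicine mitochondria, which would explain the split along maternal lines. Indicine genomes differ from the reference at roughly 200 or more positions. The mechanism is uncertain, but where differences cluster, real reads may get clipped or downweighted, inflating the share from nuclear copies (NUMTs). Any taurine-like stray reads also show up as second alleles in indicine animals while hiding in taurine ones. MAPQ 30 cannot help when NUMT reads have nowhere else to align.

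On Monday, build each animal's consensus, assign haplogroups and plot the count against distance from the reference. I expect the low Brahman to be T and the high ones I1 or I2. Don't exclude high animals yet, or you will selectively discard one lineage. Run all 96 through the old pipeline against a complete, good-quality indicine mitogenome, changing nothing else. If reference bias is responsible, indicine counts should fall and taurine counts should rise.

Then take about twelve animals, including both Brahman groups, and realign to ARS-UCD1.2 or later with the mitochondrion replaced by their own consensus, rebuilt from the alignment to their own lineage. Use a rotated version in a separate run for the junction, and call with Mutect2 in mitochondrial mode at the same 10% threshold. Check local depth, as near-identical sequence in the assembly can steal real reads.

If the gap survives, look at the remaining minor alleles. NUMTs give recurrent, linked alleles in patches, with fractions that rise as the ratio of mitochondrial to nuclear depth falls. Mask those positions in every animal. Taurine alleles spread across the whole molecule at a steady fraction instead suggest contaminating mitochondrial DNA, which nuclear estimates can miss. Fresh extracts and long-range PCR on a few high animals should settle stubborn cases.

Once the indicine counts fall to a few sites, rerun all 96 against their own consensuses and convert the calls to common coordinates. Test age over the positions callable in everyone, using a negative binomial model with haplogroup and mitochondrial copy number as covariates, since copy number can itself change with age. Report the result with and without any remaining outliers.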